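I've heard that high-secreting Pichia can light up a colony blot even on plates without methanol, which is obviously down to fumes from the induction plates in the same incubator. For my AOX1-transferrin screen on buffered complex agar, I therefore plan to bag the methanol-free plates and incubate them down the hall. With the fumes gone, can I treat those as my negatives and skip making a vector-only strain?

Using uninduced plates as negatives assumes they carry no product, and bagging them doesn't establish that. An albumin-secreting MutS strain stains fully without added methanol, but vapor is only one possible cause. Partial AOX1 derepression after leaving glycerol is another, and no bag would prevent it.

Make the empty-vector strain, patch it on every membrane, and count only staining darker than it. Your bagged plates then show whether transferrin clones have the same problem. Accept methanol omission as a control only if your clones are no darker than the empty-vector patch there.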